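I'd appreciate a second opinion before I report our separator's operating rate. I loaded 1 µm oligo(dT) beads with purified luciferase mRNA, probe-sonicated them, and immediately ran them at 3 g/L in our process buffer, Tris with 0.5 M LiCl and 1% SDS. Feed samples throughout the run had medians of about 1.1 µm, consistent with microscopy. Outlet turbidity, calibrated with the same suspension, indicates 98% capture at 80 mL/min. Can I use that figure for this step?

Yes, you can. Capture gets overstated when RNA-loaded beads are tested in deionized water, where they can quickly form easily caught clusters several microns across. You ran yours in the actual high-salt SDS buffer, and their steady size shows that the separator was receiving single beads. Your turbidity calibration therefore holds. Calculate capture as usual, as one minus outlet concentration divided by feed concentration, and report 98% at 80 mL/min for this step, along with the buffer, bead concentration and volume processed.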